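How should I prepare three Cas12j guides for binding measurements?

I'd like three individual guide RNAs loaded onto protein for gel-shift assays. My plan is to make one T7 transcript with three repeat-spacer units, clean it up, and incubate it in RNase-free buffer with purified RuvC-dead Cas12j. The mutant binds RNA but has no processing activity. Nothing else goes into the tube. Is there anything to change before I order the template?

Make the three guides separately, or redesign the transcript so that self-cleaving ribozymes release each one. Your present plan would leave you with an intact array.

There is a setting where such additions are unnecessary. Base editors made from RuvC-dead endCas12j-8 edit three sites in transfected HEK293T cells using an array with only direct repeats between spacers. How those guides become functional is unknown, although cellular RNases or some processing activity retained in cells could explain it.

Your tube holds just RNA, buffer and a protein that has lost processing. Nothing there will cut the array, so the ordinary biochemical reasoning is correct.

For separate guides, order three synthetic RNAs or transcribe three templates, each encoding one repeat and one spacer. If you need a single transcript, give each guide a hammerhead ribozyme on its 5′ side and an HDV ribozyme on its 3′ side, allow cleavage in magnesium-containing buffer, and purify the products. Check their lengths on a denaturing gel before loading the protein.

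With only three guides to prepare, I would order them individually.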